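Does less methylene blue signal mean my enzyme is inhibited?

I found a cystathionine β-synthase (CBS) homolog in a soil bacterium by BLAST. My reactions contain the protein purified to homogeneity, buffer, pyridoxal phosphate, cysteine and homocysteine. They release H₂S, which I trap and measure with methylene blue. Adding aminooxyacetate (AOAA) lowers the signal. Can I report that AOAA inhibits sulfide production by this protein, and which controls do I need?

Yes, that is the right reading, subject to routine controls.

AOAA is harder to interpret in bacterial cultures, where the signal is production minus consumption. Many CBS hits are really the cysteine synthases CysK or CysM, which combine sulfide with O-acetylserine. Blocking them while another enzyme produces sulfide can raise H₂S. Your tubes hold one purified protein and no O-acetylserine, so that consuming reaction cannot run. Treat this as an ordinary inhibition assay.

1. Prepare fresh sulfide standards in reaction buffer, with and without your highest AOAA concentration. Include both substrates, since thiols can affect color development.
2. Run blanks without enzyme at each AOAA concentration. Cysteine and pyridoxal phosphate can release some sulfide on their own.
3. Choose an enzyme amount and incubation time over which sulfide accumulates linearly. Use sealed vials with equal headspace.
4. Preincubate the enzyme for a fixed time with an AOAA series extending well below and above 50 μM, including a zero. Hold pH and pyridoxal phosphate constant, because free cofactor reacts with AOAA and can shift its apparent potency.
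5. Start the reactions with substrates. At the chosen time, trap sulfide with zinc acetate, develop the color and read absorbance near 670 nm.
6. Subtract the blanks and convert to rates. Calculate percent inhibition as 100 × (1 − treated rate / untreated rate).
7. Repeat with independent preparations, fit a dose-response curve, and report the IC₅₀ alongside the substrate concentrations, cofactor concentration and preincubation time.

If the rate falls with dose and AOAA leaves the standards unchanged, your statement is supported. Keep the claim to the purified protein under these conditions. Its contribution to H₂S release by the living bacterium is a separate question, which needs a deletion and a complemented strain.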